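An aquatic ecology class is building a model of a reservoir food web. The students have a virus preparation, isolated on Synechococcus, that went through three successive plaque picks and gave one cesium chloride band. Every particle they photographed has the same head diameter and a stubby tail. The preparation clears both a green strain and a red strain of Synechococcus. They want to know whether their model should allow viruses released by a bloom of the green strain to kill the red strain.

**Question 1. What must be true for that link to belong in the model, and do the data show it?**

The same phage must reproduce on the green strain and kill the red one. So far, the students know only that a stock with one morphotype clears both. Distinct phages can share a shape and density, survive repeated picking together and recur in the same plaque. If each killed a different strain, the proposed link would be false. Evidence for such persistent mixtures is sparse, and exaggerated host range is an inferred risk, so the class must check its own stock.

**Question 2. How should they find out what the stock contains?**

The decisive step is to sequence DNA from nuclease-treated particles of the assayed stock and assemble all clean reads de novo. They should inspect every viral contig, because keeping only the best would hide a second phage. Each separate circular assembly with its own terminase, portal and capsid genes counts as a phage. Coverage and unmapped reads help reveal minor members.

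If several genomes appear, they should design specific primers for each, for example in the large terminase gene, and test lysates from several fresh single plaques. Any lysate with just one marker should be propagated and resequenced. Markers that stay together are reported as co-occurring phages. They should also look for integrases, repressors and excisionases, and run the primers on uninfected host to check for a prophage.

**Question 3. When can they add the link?**

If deep sequencing gives one genome explaining essentially all viral reads, they can skip the mixture tests and add the link once dilution plating or rising titers confirm growth on both strains. A mixture also requires genome-specific quantitative PCR on each strain, since plaque counts cannot identify which member grew. The link is supported if the same genome rises above the inoculum on both.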